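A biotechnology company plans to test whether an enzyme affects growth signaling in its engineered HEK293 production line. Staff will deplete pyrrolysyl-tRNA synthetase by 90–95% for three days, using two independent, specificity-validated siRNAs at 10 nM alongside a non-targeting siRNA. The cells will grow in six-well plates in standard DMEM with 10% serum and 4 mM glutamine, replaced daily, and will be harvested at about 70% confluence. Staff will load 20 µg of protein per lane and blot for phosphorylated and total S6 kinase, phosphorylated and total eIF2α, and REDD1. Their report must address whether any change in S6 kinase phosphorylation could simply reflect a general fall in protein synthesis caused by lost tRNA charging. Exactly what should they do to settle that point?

The usual way to address this concern would be a puromycin incorporation assay, perhaps with a tRNA charging measurement. Whether you need either depends on what this enzyme charges in your cells.

Pyrrolysyl-tRNA synthetase comes from certain archaea and bacteria and has no native role in human cells. In an engineered HEK293 line, it is an introduced enzyme that loads its own partner tRNA with pyrrolysine or a supplied analogue, usually to read an amber stop codon. The twenty ordinary amino acids are handled by the human synthetases, which you are not depleting.

Could it nevertheless be supporting translation here? Human cells do not make pyrrolysine, and standard DMEM with serum supplies neither it nor an analogue, so the enzyme has essentially no substrate even before knockdown. Any trace charging with an ordinary amino acid would affect amber readthrough, on which general protein synthesis does not depend.

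Could the experiment impair ordinary charging another way? Accidental silencing of a human synthetase is unlikely with two independent, specificity-validated siRNAs at 10 nM. Amino acid exhaustion is implausible with daily medium changes, 4 mM glutamine and harvest at 70% confluence, and the non-targeting control covers transfection stress. A puromycin result would also not identify the cause, since altered S6 kinase signaling can itself change translation.

Your staff should therefore add no experiment for this point. They should run the planned blots and write in the report: "Pyrrolysyl-tRNA synthetase is an introduced, orthogonal enzyme that does not charge the tRNAs used for general translation, and its amino acid substrate was not supplied. Its depletion therefore removes no charging activity on which general protein synthesis depends."

I am highly confident in that conclusion for the medium described. I expect eIF2α phosphorylation and REDD1 to stay flat, and probably S6 kinase phosphorylation too. If the latter changes with both siRNAs, it will need a different explanation.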